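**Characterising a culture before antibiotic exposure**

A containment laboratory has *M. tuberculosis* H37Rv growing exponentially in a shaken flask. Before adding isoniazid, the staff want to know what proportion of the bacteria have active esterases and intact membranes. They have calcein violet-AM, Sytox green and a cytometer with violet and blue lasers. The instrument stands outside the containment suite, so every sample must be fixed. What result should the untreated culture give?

The culture should read about 90–95% calcein-only and 0–5% Sytox-only. Reasoning from the waxy envelope and the harshness of fixation suggests something nearer 60–70%, but calcein loads efficiently and both stains withstand formaldehyde. Accepting the lower figure hides faults that can be corrected.

Prepare unstained, single-stained and dual-stained controls, including heat-killed cells. Freshly dissolve one vial of calcein violet-AM in 25 µl DMSO. Add 0.5 µl to 100 µl of dilute culture, together with Sytox green at a final 0.2 µM, and incubate in darkness for one hour at 37°C. Centrifuge at about 2,900 × g for two minutes and resuspend in buffered 4% formaldehyde for 30 minutes. No extra wash is required. Inactivation must be validated locally before samples leave containment. Record calcein with 405 nm excitation and a 450/50 filter, and Sytox with 488 nm and 530/40.

Gating deserves the most care. Place over 95% of unstained cells in the double-negative region and take the calcein threshold from them. Then extend the live polygon along the Sytox axis until it surrounds the whole live cluster of the dual-stained, untreated sample. Ordinary quadrants can split this cluster because intact cells have some Sytox background. Enclose dual-stained, heat-killed cells in the dead gate and classify the remaining upper region as double-positive. Check spillover with the single stains, and confirm that mixtures containing 0, 25, 50, 75 and 100% killed cells read as prepared.

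If the baseline remains low, examine culture age. Calcein-only cells decline to roughly three-quarters after a week, mostly by becoming double-positive, while colony counts stay high. Every treated sample therefore needs an age-matched control, as well as plating to measure survival.

These expectations derive from chemostat-grown cells in one laboratory and should be verified in the local medium.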